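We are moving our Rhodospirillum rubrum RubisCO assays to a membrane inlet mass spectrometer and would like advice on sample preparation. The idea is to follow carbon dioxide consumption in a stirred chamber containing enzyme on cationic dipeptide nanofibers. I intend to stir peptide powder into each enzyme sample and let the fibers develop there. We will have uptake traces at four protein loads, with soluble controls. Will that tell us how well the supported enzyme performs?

Your traces could mostly reflect how the samples were made. Certain cationic dipeptide conjugates suppress bacterial RubisCO when freshly dissolved and still unassembled, and changing the detector does nothing to prevent that. The loss also varies with the powder, with older material typically giving better activity. I would finish and collect the fibers before they meet any protein.

1. Stay with a cationic scaffold, which suits RubisCO's negative charge at pH 8. Confirm that yours does not precipitate the enzyme, as some do.
2. Make up 2.5–5 mM peptide in 50 mM Bicine-NaOH with 10 mM magnesium chloride at pH 8.0, leaving the enzyme out.
3. Give it 15 seconds of sonication and 64–72 hours at room temperature.
4. Collect the fibers at 418,000 g for one hour at 4 °C. Throw away the liquid and take up the pellet in new buffer. This step matters because waiting alone leaves any soluble inhibitor in the sample.
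5. Use about 0.8 mg/mL fibers and keep all four RubisCO loads at or below 1 mg/mL, where capture is essentially complete. Recovery drops above 2 mg/mL, probably from precipitation. At the low loads, 1 mg/mL bovine serum albumin improves recovery, so add it there and to the matching controls.
6. Allow 16–20 hours at 4 °C for binding, spin again, and resuspend for the chamber. Hold the soluble controls for the same time.

You may wonder whether four days of preparation is certain to pay off. For bacterial RubisCO the improvement is consistent, although you should expect about half to four-fifths of the soluble rate, and no exact figure is assured for your fibers. Free monomer is the leading suspect, with trifluoroacetic acid left from synthesis still possible, but isolation works whichever is responsible. Start the fibers four days before your instrument booking.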